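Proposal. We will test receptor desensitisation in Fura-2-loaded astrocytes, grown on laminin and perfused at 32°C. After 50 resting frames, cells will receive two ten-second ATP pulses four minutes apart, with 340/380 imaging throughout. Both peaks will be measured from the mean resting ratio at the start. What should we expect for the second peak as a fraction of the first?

Review. Both peaks rest on a division whose denominator is trusted to change only in the expected way. When a denominator has a trend of its own, the quotient reports that trend too. On western blots, for example, the inhibitor CHIR99021 can lower the total amount of its target kinase, so the phosphorylated fraction rises without any extra phosphorylated protein.

Here the 340 and 380 signals can fade at different rates, and the later peak collects more of the error. Desensitisation should give a fraction below one, but downward drift would deepen the apparent loss, while upward drift could conceal it. Only your recordings can reveal which applies, so I would not predict a figure.

Please add a drift correction, since taking the ratio does not guarantee that fading cancels. Fit an exponential, D(t), to the field's mean ratio over the 50 resting frames, letting it rise or fall. Extend it across the recording and multiply each trace by D(0)/D(t) before calculating baselines and peaks. Exclude both the interval between pulses and the closing frames from the fit, because lingering calcium there would be removed as drift. Unresponsive cells should then stay flat through both pulses.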